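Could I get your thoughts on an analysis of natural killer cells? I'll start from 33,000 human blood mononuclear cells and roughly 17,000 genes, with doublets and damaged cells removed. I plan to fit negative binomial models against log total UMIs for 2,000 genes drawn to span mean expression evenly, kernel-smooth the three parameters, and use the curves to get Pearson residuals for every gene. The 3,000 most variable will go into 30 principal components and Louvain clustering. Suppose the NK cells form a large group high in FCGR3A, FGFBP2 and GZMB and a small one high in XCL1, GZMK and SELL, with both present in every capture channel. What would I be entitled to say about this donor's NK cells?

Blood handling and density separation can stress cells as well as isolate them, inducing chemokine transcripts and shedding CD16 and CD62L. Shedding removes protein rather than RNA, however, and brief activation would hardly produce coordinated GZMK and SELL expression opposite FCGR3A and FGFBP2. Capture adds ambient RNA and channel effects, but ambient RNA spreads broadly, and both groups occur in every channel.

Normalisation removes depth effects but can also absorb some biological differences in RNA content. Smoothing parameters across genes limits overfitting, and residual depth effects are unlikely to create reciprocal marker sets.

Clustering can place GZMK-positive T cells beside NK cells. They would have to make up much of the small group to change its identity, which is unlikely given strong XCL1 and is readily checked by finding KLRF1 and KLRD1 with little CD3D.

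The supported conclusion is that this donor's blood NK cells include two transcriptional populations, corresponding to a major cytotoxic CD56-dim, CD16-positive subset and a minor CD56-bright-like subset, as expected in human blood. Their proportions can be reported among recovered NK cells. Surface phenotype and function remain inferred, and the clustering establishes neither a sharp boundary nor a developmental direction between them.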